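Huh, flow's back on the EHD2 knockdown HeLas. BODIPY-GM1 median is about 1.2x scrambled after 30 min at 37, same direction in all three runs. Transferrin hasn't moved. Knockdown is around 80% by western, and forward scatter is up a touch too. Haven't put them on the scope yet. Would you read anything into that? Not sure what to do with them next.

I wouldn't call it increased uptake yet. It fits EHD2 restraining caveolae, but slightly bigger cells could give you 1.2x, even with transferrin flat.

- Regate your existing files on singlets with matched forward scatter. If the gap disappears, size is the likely explanation.
- Next, label on ice for 30 minutes, warm for 5 and 30 minutes, and back-exchange with cold 5% defatted BSA (six 10 minute washes). Normalize to an unstripped ice sample and use a stripped one as background. The early point better reflects entry, before recycling contributes.
- Image a parallel dish to see whether the extra signal is inside.

If the internalized fraction is still higher, confirm with a second siRNA or rescue. If it's equal, you're probably seeing extra labeling or size, and I'd move on.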